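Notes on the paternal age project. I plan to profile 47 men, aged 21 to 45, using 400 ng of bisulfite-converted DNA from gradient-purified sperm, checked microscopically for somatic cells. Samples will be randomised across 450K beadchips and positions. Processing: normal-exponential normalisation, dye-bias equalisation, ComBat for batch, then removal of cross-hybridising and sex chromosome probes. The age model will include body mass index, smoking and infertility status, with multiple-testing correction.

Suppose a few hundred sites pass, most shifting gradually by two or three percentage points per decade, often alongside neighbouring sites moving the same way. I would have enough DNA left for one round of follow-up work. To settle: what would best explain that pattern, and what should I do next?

Let's put signal beside noise. Two or three points per decade gives us five to seven points across these ages, against array noise of roughly one or two per measurement. Our 400 ng represents about 120,000 haploid genomes, so even losing 90% during conversion leaves sampling error below half a point.

Could probes or processing manufacture the slope? They would need to track age, and we have randomised chips and positions, which also leaves ComBat little imbalance to amplify. Variants under probes usually give genotype clusters, and signal compression near zero or full methylation mostly shrinks differences. Neither readily produces gradual trends shared by neighbouring probes.

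Could somatic cells do it? We would need roughly 3–5% more of them in the oldest men, which is unlikely after a gradient and microscopy. Imprinted loci on the arrays let us check for free.

Our best explanation is therefore real, regional, age-associated change in sperm methylation, meaning a shifting proportion of sperm methylated at each site. We should spend the remaining DNA on bisulfite amplicon sequencing of about ten leading regions across all 47 men, with methylation standards. Roughly 2,000 reads each, from ample template, gives about one-point precision, and we should expect similar slopes.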